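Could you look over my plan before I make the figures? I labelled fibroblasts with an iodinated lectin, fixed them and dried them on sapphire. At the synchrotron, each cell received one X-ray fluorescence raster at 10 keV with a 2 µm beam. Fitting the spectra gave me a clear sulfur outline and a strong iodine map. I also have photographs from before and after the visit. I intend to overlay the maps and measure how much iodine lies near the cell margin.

Your overlay is appropriate, so go ahead with it.

The case that needs more care is an outline collected in a separate scan near 5 keV. Even fixed, dried cells can shrink during that exposure, so surface label mapped afterwards may seem to lie inside the earlier outline. A substrate fiducial cannot correct this, and the remedy is to collect the high-energy label map first. Labs differ on whether they see the effect, and your photographs offer a quick check of your own cells.

Your sulfur and iodine, however, came from the same 10 keV spectrum at each pixel. They describe the cell at the same moment, with no low-energy exposure between them.

1. Inspect the spectral fits and normalise both maps to incident flux.
2. Draw the boundary from sulfur, using one threshold rule throughout.
3. Overlay iodine directly, since the pixels already correspond.
4. Divide the background-subtracted iodine in a marginal band, at least one beam width across, by the whole-cell total.

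You need neither registration nor another scan.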